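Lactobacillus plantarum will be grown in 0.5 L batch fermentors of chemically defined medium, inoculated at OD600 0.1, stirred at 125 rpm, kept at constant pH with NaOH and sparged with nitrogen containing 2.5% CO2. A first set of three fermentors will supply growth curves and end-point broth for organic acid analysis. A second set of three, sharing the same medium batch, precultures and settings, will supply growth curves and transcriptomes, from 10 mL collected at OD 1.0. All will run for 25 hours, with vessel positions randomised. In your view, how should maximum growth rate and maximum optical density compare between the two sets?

In a stirred, pH-controlled batch culture, maximum growth rate depends on the strain, medium and conditions, while maximum density depends on nutrient concentrations and accumulated products such as lactate. Withdrawing well-mixed broth removes cells, nutrients and products in the same proportion, so none of their concentrations changes.

The only difference between the sets during growth is the 10 mL taken at OD 1.0, which is 2% of the volume. To disturb growth, that withdrawal would have to alter mixing, uncover a probe or admit appreciable oxygen. Going from 500 to 490 mL under continuous sparging should do none of these, and base addition follows the pH automatically. The first set's end-point samples are taken after its curves are complete.

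The two sets should therefore show the same maximum growth rate and maximum optical density, within ordinary variation between fermentors. With medium and precultures shared and positions randomised, it is reasonable to analyse all six growth curves together and to relate the transcriptomes from one set to the organic acids from the other.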